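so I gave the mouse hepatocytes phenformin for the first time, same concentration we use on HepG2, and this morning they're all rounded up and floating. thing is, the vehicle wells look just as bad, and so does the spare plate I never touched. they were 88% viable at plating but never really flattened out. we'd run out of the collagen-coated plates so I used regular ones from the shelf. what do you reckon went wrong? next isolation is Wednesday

It was almost certainly the uncoated plates. Primary mouse hepatocytes attach poorly to ordinary tissue culture plastic, even though HepG2 manage fine, and cells that never spread often round up and lift overnight. The untouched plate rules out phenformin and vehicle as the cause, and 88% viability is a respectable prep.

For Wednesday, coat your own. Dilute rat tail collagen I to about 50 µg/mL in sterile 0.02 M acetic acid, add enough for 5 to 10 µg/cm², leave it for an hour at room temperature, and rinse twice with PBS. You can do this the day before and keep the plates at 4°C. If you have no collagen, borrow some or use a thin Matrigel coat.

Seed around 400,000 viable cells per well of a six-well plate in your usual plating medium with 5 to 10% serum. Slide the plate back and forth rather than swirling, then change the medium after three to four hours. By then most should be firmly stuck, and by morning they should be flat and polygonal, many with two nuclei. Don't dose unless they are.

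Include a few uncoated wells to confirm the diagnosis. If the coated wells fail too, the next suspect is overdigestion or rough handling, which can spoil attachment despite good trypan blue numbers. Shorten the collagenase step, especially with a new lot, use wide-bore pipettes, spin at 50 g, and consider a Percoll cleanup. After that, check that nothing was left out of the plating medium.

This run tells you nothing about the phenformin dose, and I wouldn't assume the HepG2 concentration transfers. Primary hepatocytes take up biguanides efficiently and depend heavily on respiration, so they may be much more sensitive. Run half-log steps from about 1 µM to 1 mM, and check them at four to six hours as well as the next morning.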